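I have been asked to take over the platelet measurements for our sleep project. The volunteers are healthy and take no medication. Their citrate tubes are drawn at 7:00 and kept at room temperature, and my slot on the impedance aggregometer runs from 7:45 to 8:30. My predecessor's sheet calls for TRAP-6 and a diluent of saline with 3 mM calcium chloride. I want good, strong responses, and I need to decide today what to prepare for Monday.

What could make that sheet wrong? The case I know of is citrated blood tested almost straight from the arm. At around five minutes, the calcium mixture loses something like a third of its TRAP response, and unsupplemented saline seems to beat it. So I need to know how old my samples will be.

A 7:00 draw puts them at 45 minutes when my slot opens and 90 minutes when it closes. All of that lies within the 30–120 minute window where calcium helps. The early dip will be over before I pick up a pipette, and leaving calcium out would only cost me signal.

I will follow the sheet, then, and make up 154 mM NaCl with 3 mM CaCl₂. Each cell gets 300 µL of that, prewarmed, and 300 µL of blood. After three minutes at 37 °C, I will add 20 µL of 1 mM TRAP-6 and take the area over six minutes. I will note draw and run times as usual, and my results can sit alongside my predecessor's.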